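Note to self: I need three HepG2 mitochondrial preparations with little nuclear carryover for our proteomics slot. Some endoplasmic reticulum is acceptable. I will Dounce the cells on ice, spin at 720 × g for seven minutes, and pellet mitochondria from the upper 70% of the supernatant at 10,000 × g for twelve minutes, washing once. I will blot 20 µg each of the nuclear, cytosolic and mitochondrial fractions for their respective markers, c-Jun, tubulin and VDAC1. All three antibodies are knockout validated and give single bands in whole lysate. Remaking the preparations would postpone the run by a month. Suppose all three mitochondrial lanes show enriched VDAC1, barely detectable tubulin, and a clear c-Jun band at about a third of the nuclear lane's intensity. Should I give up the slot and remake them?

Enriched VDAC1 says that I have recovered mitochondria, and the near absence of tubulin makes leftover cytosol a poor explanation for anything else in those lanes. Knockout validation and a single band give me good reason to believe the c-Jun signal really is c-Jun. Equal protein loading means it does not represent a third of all the nuclei, but that is limited comfort. If it tracked carryover faithfully, roughly a third of my mitochondrial protein would be material like the nuclear pellet, which is far too much.

Does it track carryover faithfully? The blot locates one transcription factor, whereas the threat to my proteomics is abundant chromatin and nuclear structural protein. c-Jun is made in the cytoplasm and binds DNA reversibly. A pool associated with mitochondria or neighboring membranes, whether in the living cell or after leaking during homogenization, could give this band with very little other nuclear material. Antibody validation says nothing about that possibility.

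The procedure gives me some reason to doubt heavy contamination. Intact nuclei should pellet at 720 × g, and taking only the upper 70% keeps me well away from them. However, Douncing can break nuclei, and fragments could survive that spin, pellet at 10,000 × g and remain after washing. Agreement among three preparations does not settle it, since consistent breakage and a consistent extranuclear pool would both repeat. If c-Jun is traveling on its own, I could lose a month and get the same band again.

Nuclear fragments would bring histones or lamins with them, and I can look for those in a day or two. I lean toward the preparations being usable, though not enough to submit them unchecked.

I will keep the slot and blot the existing fractions for histone H3 and lamin B1 beside a dilution series of the nuclear fraction. If both are at only a few percent of the nuclear level, the samples go in. Only substantial carryover of those proteins would make me remake them.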